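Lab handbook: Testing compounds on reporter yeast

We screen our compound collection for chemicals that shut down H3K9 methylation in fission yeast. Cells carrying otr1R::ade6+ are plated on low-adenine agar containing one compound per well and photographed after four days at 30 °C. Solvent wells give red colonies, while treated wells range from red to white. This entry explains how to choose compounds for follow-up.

1. Look up the strain's endogenous ade6 allele, and include solvent-treated parent and clr4∆ cells carrying it on every plate. The allele sets the color of complete methylation loss, which is faint pink to nearly white with ade6-m210 but distinctly pink with ade6-DN/N.

2. Advance compounds that reproduce the clr4∆ shade. With ade6-DN/N, this means the pink wells. Extra whiteness does not show stronger inhibition, since cells with no Clr4 at all remain pink.

3. List near-white ade6-DN/N wells separately. Chaperone or transcription defects can give that color, as can a failure to make pigment. RT-qPCR of the reporter shows whether silencing was lost at all.

4. Confirm hits by H3K9me2 ChIP at dg and tlh, relative to act1, because RNAi defects also give pink. Complete loss brings both sites down to background.

5. Recheck the controls with each batch of medium. The color evidence is qualitative, comes mostly from mutants and is mixed between labs, so test a few wells of each shade by ChIP before discarding compounds.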